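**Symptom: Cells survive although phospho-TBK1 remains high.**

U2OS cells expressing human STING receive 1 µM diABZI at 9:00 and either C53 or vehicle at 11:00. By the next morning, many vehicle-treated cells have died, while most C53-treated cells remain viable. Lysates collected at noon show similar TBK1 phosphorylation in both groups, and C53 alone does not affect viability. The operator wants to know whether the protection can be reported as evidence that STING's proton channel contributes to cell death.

**Action:** Compare the two dosing times first. C53 went in two hours after diABZI, and STING in these cells peaks at the Golgi at about one hour. Keep the protocol and accept the usual interpretation.

**Reason:** This pattern becomes ambiguous when C53 is given before or alongside the agonist. STING can then stall in puncta short of the Golgi while still activating TBK1, so a lost response might reflect failed delivery. Here, STING had already made that journey before it met the compound. Two hours would be too late to test LC3 lipidation, which has saturated by then, but it is early enough to suppress vesicle deacidification and prevent death.

**Completion:** Score viability at 24 hours in independent repeats, normalizing each group to its matching control without agonist. Laboratories differ in what they see with C53, so confirm STING's location by confocal imaging and channel block with lyso-pHluorin in your line. Report the protection as pharmacological support for channel involvement, allowing that C53 could have other effects.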